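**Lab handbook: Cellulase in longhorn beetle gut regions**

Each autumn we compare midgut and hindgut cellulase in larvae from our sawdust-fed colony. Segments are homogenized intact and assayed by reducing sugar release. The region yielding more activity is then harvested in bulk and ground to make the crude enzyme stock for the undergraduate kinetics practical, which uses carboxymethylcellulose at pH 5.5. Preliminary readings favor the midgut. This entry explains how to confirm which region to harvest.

Use whole segments for this job. Separating wall from contents matters when the question is where swallowed wood can be digested, because enzymes held in the midgut wall probably never reach that wood. Here the product is a ground extract. Enzymes from both tissue and contents will meet the substrate in the students' tubes, so both should count.

1. Weigh the larvae for each replicate. This lets you express yield per gram of colony stock used.
2. Chill the larvae and remove each midgut and hindgut intact. Spilled contents are lost product.
3. Homogenize each region, wall and contents together, in a measured volume of cold buffer. Follow the routine used for the bulk stock so that the comparison predicts its yield.
4. Centrifuge at 20,000 × g for 10 minutes at 4°C. This removes debris that would disturb absorbance readings. Keep the supernatant on ice and record its volume for the calculation.
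5. Assay with carboxymethylcellulose at pH 5.5, since those are the class conditions. Include extract-only and substrate-only blanks, because both can contribute background reducing sugar.
6. Check that sugar release is linear with time and extract volume. Dilute and repeat if it is not, or you will underestimate the stronger extract.
7. Calculate yield as (µmol reducing sugar per minute) × (extract volume / assayed volume) / (total larval mass). This puts preparations of different sizes on the same scale.
8. Compare regions within each replicate, since larvae vary in overall activity. Harvest the region that consistently yields more.

If the midgut keeps its lead, prepare the stock from whole midguts. Record the result as extractable activity per gram of larva, which is the figure needed to work out how many animals the practical requires.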